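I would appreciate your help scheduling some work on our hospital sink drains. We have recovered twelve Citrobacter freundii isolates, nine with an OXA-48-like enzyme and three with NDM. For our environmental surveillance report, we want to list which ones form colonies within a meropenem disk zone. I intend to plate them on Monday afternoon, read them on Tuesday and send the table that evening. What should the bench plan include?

Move your deadline to Wednesday. OXA-48-like producers with spotless zones on Tuesday may show colonies a day later, so your table could undercount them.

1. On Monday at 4 pm, start Mueller–Hinton plates at 37 °C, including a susceptible control. Give each a 10 µg meropenem disk and another containing 10 µg meropenem plus 5 µg avibactam.
2. On Tuesday between 10 am and noon, take diameters for susceptibility categories, count inner colonies and photograph everything. Report absent zones as resistant, mark clear ones undetermined, and reincubate all plates.
3. On Wednesday at 8 am, which is hour 40, inspect the control first. An empty zone argues against simple drug decay. Otherwise, rerun the batch.
4. List isolates with C. freundii colonies on either day as positive, giving the time, and those still clear as screen-negative.
5. Compare the disks. Colonies only around plain meropenem implicate an avibactam-sensitive enzyme. Skip this inference for NDM, which avibactam does not inhibit.

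The best duration for drain Citrobacter is unknown, so promptly check late positives with colony-versus-parent minimum inhibitory concentrations and population analysis profiling.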